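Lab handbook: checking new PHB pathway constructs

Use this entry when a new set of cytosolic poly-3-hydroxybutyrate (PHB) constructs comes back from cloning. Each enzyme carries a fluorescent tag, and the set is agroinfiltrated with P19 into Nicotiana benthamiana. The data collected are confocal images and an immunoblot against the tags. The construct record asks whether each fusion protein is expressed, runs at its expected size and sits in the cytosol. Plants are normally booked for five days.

The five-day booking is sufficient. A repeat infiltration on day 5 and a harvest on day 13 are needed when measuring cytosolic PHB itself, because the polymer builds up slowly. This record asks only about proteins, which are best examined at peak expression.

1. Mix the construct and P19 strains equally at the same OD600, so that delivery is comparable between sets.
2. Infiltrate mature leaves once and mark the patches, so that you sample only treated tissue. Include a P19-only control to reveal autofluorescence and nonspecific bands.
3. Image between days 3 and 5, when fluorescence is strongest. Compare the pattern with a known cytosolic marker to judge location.
4. Freeze tissue for the immunoblot on the same day. Waiting would work against you, since free cytosolic enzymes can be undetectable by day 13.
5. Check each band against the predicted fusion size, because a cleaved tag can still fluoresce.
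6. Enter expression, size and location in the record and release the plants. Make no claim about polymer yield, which these checks do not measure.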